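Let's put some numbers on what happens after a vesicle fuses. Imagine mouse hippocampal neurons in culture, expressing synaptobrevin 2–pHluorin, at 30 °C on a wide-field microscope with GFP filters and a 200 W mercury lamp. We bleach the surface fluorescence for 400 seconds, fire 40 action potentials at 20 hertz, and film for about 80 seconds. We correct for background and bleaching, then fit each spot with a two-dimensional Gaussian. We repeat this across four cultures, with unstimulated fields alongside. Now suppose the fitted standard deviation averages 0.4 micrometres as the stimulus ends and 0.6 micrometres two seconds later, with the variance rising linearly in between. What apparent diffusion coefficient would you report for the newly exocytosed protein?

Let's start with the protein inside the acidic vesicle, where it is quenched and largely protected while we bleach the surface pool. Could 400 seconds of illumination harm the terminals? It could, but to distort our number it would have to change membrane mobility substantially while sparing evoked release. Responding boutons with smoothly spreading spots give us little reason to suspect that, and a shorter bleach would check it.

After fusion, the protein lights up and moves outwards, leaving the bleached molecules invisible. Some gets retrieved and quenched, but that mostly takes longer than our two seconds, and uniform loss lowers the height without changing the width. Some enters the axon or follows curved membrane out of the image plane, which is why we call the coefficient apparent.

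Then the microscope blurs the light. That blur and the initial spread of release sites add a constant variance, which cancels when we subtract.

So we square the widths, giving 0.16 and 0.36 µm², a rise of 0.20 µm² in two seconds, or 0.10 µm²/s. The Gaussian's variance is per axis and grows as 2Dt, whereas 4Dt applies to the radial mean squared displacement. Halving the slope, we report an apparent diffusion coefficient of 0.05 µm²/s.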